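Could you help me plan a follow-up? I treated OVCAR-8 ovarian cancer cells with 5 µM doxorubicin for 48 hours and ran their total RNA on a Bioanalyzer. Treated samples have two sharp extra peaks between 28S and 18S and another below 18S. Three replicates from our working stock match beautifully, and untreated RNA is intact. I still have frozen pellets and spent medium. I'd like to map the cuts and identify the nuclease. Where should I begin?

Begin by testing those pellets and that medium for Mycoplasma by PCR. Chemotherapy in clean cells typically produces diffuse fragments between 28S and 18S and below 18S. Infection can replace that smear with a few sharp bands, so you could spend months mapping an effect of contamination. Your replicates would all share an infected stock, and infected cells can yield intact RNA when untreated.

The evidence for this is narrow, and apoptosis and antiviral responses also produce discrete fragments. For now, describe your peaks as possibly due to contamination and propose no mechanism.

If the PCR is positive, repeat with clean cells, or cure yours and retest them first. A switch to a smear implicates infection. Mapping is worthwhile only if the peaks persist in clean cells.

Once you have a clean culture, proceed as follows.

1. Try 1–10 µM doxorubicin for 24–72 hours, extracting untreated controls alongside. Smearing that grows with exposure while controls stay intact argues against handling damage.
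2. Calculate the RNA disruption index as total abnormal peak area divided by the combined 28S and 18S areas. Include diffuse signal, keep boundaries fixed and normalize to matched controls. Published values use a proprietary algorithm and may differ.
3. Choose doses leaving more than about 5 ng/µL RNA. Report unscorable samples, since omitting them understates the effect.
4. Probe northern blots for both ends of 28S. Bacterial rRNAs near 1.5 and 2.9 kb can resemble fragments, although host origin would not exclude an effect of infection.
5. Confirm death through counts below pretreatment numbers, failed regrowth without drug and increased sub-G1 DNA.

Report disruption in clean cells as associated with death, without naming a nuclease or pathway. Cells can also die with little disruption, so a low index does not establish survival.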